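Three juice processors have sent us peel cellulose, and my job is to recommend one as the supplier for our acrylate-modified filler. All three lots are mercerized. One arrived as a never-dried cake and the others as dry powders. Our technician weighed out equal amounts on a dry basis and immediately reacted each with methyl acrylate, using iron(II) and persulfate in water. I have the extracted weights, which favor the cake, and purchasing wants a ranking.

A ranking from these weights could simply reward the supplier who shipped wet. Dried cellulose may barely graft until it has reswollen, probably because its pores have closed, while never-dried material may need no soak. Correcting the weights for moisture does nothing about that.

I will request new runs with 0.5 g of each lot, on a dry basis, stirred slowly in 100 mL of water for 24 hours at room temperature. Each stays in its water and gets the same equimolar dose of iron and persulfate at 40 °C for 10–15 minutes. Distilled monomer then goes in slowly to 0.24 mol/L, followed by two hours at 55–65 °C. We will use condensers in the hood, where excluding air should be unnecessary.

After washing, 72 hours of acetone Soxhlet extraction and drying, I will express each gain as a percentage of starting dry mass. One day is not established for every fiber, so I need replicates with no soak and longer soaks too. I will rank the lots on their plateau values.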